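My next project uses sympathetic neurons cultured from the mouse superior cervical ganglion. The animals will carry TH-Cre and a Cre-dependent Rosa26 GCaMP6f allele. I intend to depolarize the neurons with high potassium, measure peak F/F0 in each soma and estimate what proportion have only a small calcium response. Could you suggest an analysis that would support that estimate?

Plot each neuron's peak ratio against its resting brightness before counting weak responders. In cultured mouse chromaffin cells, TH-Cre gives patchy labeling with this reporter, and the faintest cells show DMPP-evoked ratios seven- to eightfold smaller than bright cells, with similar timing. This isn't established for neurons or potassium stimulation, but it makes brightness the first thing to check.

Acquire everything at identical settings, and tabulate counts, amplitudes and kinetics for high and low basal fluorescence separately. If small ratios cluster among faint neurons, record both kinds in one dish and finish with ionomycin and high calcium. Subtract the signal of reporter-negative neurons from all values, then divide each potassium peak by its saturated maximum. Much lower maxima with similar fractions point to weak expression, whereas similar maxima with lower fractions support a smaller calcium response.

Sox10-Cre gives complete labeling and large responses in chromaffin cells, but would need validating in your ganglia. For now, count a faint neuron as a weak responder only after checking its indicator level.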